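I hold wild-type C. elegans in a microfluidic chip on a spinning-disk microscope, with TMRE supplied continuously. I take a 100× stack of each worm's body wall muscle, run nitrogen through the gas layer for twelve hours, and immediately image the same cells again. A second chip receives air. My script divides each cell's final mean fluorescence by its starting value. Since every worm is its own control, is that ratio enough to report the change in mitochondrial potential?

Pairing handles stable differences between worms, but it cannot cancel a signal that appears during treatment. Prolonged near-anoxia produces mitochondrial protein aggregates even in wild-type muscle, and TMRE stains them. These puncta mainly enter your numerator, so a depolarized cell could still give a ratio near one.

Take them out before dividing. Subtract the background from unstained worms in the chip, and outline mitochondria loosely enough to keep faint ones. Train a detector for small, round, locally bright spots against blinded hand annotations, then apply it unchanged to both times and both chips. Expand each spot by about one resolution width and delete it from the outline. Use the median of what remains in focused single slices for each worm's final-to-starting ratio, and normalize to the air chip. Give puncta counts and excluded area as their own outcomes.

The size of the bias has not been established, so compare ratios with and without removal. Check the detector in an aggregate reporter strain, because polarized fragments can look similar, and verify that FCCP abolishes the retained signal.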